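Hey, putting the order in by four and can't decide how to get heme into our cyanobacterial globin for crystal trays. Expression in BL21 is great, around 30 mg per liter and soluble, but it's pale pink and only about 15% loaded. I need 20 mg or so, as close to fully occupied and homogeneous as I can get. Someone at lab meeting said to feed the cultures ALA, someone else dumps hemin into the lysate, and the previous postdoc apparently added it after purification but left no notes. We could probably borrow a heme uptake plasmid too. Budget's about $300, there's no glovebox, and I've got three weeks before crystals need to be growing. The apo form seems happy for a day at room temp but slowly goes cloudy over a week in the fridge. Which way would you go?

Add hemin after purification, since you have plenty of soluble protein and can control the loading. Order hemin, plus desalting columns if needed.

1. Purify two liters' worth and reconstitute within a day, before the apo form aggregates. Remove any imidazole first.
2. Dissolve fresh hemin at about 5 mM in 0.1 M NaOH, spin it, and keep it dark.
3. Titrate a small aliquot to find where the bound Soret stops growing.
4. Stir 1.2 to 1.5 times that amount slowly into 50 to 100 µM protein in 50 mM Tris, pH 8, watching the pH. Leave it overnight at 4 °C.
5. Spin, remove excess hemin on a small DEAE column, and finish with SEC.
6. Pool fractions with a constant Soret/A280 ratio, and confirm occupancy by pyridine hemochrome and a protein assay.

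This takes about a week and needs no glovebox. Avoid dithionite and DTT, because some cyanobacterial globins attach heme covalently when reduced, which could leave a mixture. Intact mass will check for that.

If the protein precipitates during loading, add hemin to the lysate instead, at roughly twice the expected globin concentration. The uptake plasmid with hemin in the medium is best if heme only inserts properly during folding. ALA at 0.5 mM is easy, but unlikely to saturate at your expression level.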